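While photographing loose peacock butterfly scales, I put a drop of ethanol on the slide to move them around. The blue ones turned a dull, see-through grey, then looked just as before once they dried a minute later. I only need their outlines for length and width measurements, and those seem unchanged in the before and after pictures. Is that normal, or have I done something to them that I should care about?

That's normal, and you haven't done anything that matters for length and width measurements.

The blue is a structural colour, made by light reflecting from the upper and lower surfaces of a very thin layer of cuticle. Those reflections depend on the difference in refractive index between cuticle (about 1.56) and air (1.00). Ethanol (about 1.36) is a much closer match, so when it replaces the air, the reflection drops roughly tenfold and the scale looks grey and see-through. Once it evaporates, the colour returns. Getting the same blue back is good evidence that the fine structure survived, since even a small change in that layer's thickness would shift the hue.

You can keep using ethanol to position them, and a few habits will keep the outlines reliable:

- Photograph the scales once they are fully dry, when the edges are clearer and nothing is drifting. The return of the blue is a handy cue.
- Measure only those lying flat, because a curled or tilted scale reads too small. If one edge is in focus and the other isn't, nudge it or choose another.
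- Use a small drop, around 1 to 2 microlitres, of 95% or absolute ethanol. Large drops carry scales to the edge and pile them up, while 70% dries more slowly.
- Use the same landmarks throughout, such as the base of the blade to the furthest tip, leaving out the stalk, and the widest point at right angles to that line.

If you need to move one after drying, an eyelash glued to a cocktail stick is gentler than forceps. It's also worth photographing a stage micrometer at the same magnification for calibration. The pictures you already have are fine to use, so there's no need to redo them.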